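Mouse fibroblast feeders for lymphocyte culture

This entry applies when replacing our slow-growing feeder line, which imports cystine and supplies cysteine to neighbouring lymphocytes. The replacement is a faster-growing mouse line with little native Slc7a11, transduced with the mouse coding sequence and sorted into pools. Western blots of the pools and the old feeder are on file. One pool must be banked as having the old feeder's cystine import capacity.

1. Retain pools with bands well above the old feeder's. An equal band may mean less transport, probably because added SLC7A11 must share SLC3A2 with other transporters to reach the surface. Lysates also contain any protein left inside.
2. Plate the pools, their parent and the old feeder in 12-well plates. Avoid peroxide exposure and glutamate depletion, which raise and lower uptake respectively.
3. Add medium containing 5 µM cystine and 0.04 µCi [14C]cystine per well. Stop while accumulation is linear, so that counts reflect rate. Include erastin wells to establish specificity.
4. Subtract background, divide by cell number and express the result relative to the parent. This puts every culture on one scale.
5. Select the pool that equals the old feeder on this scale, regardless of its band. Merely exceeding the parent does not establish equivalence.
6. Verify lymphocyte support before banking, because that is the phenotype we need.

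The shortfall is known from only a few lines with C-terminally tagged protein. Check whether these mouse cells share it by comparing uptake per milligram of lysate protein with normalised band intensity.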